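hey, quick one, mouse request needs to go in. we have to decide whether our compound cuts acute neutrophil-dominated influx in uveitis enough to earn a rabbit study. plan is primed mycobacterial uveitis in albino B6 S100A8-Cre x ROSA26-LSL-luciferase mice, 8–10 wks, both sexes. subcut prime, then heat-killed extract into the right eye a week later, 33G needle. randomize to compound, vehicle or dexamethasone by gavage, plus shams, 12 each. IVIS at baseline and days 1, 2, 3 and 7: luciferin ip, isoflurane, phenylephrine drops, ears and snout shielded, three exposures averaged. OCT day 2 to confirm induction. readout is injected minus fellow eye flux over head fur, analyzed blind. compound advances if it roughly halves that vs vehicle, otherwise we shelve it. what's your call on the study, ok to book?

Let's work out where the photons will come from. An inflamed mouse eye might hold roughly ten thousand to a hundred thousand neutrophils at peak. The skull and jaw marrow hold roughly millions, all carrying the same reporter, with more in the blood. Because luciferase runs from ROSA26, each cell glows modestly, and activation does not give us the strong S100A8 promoter's output. We are therefore looking for a small source beside a large one, whose light scatters through albino tissue.

Several other worries fall away. Albinism and dilation help light escape the eye, shams cover needle injury, and days 1 to 3 should bracket the peak. Luciferin delivery drifts over minutes, but both eyes share much of that drift. Leaky inflamed vessels could admit more substrate, though that would mostly exaggerate a real anti-inflammatory effect.

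The background is harder to dismiss. Subtracting the fellow eye removes its average but keeps its noise, and shielding the ears and snout leaves the bone around the orbit exposed. Suppose, purely for illustration, that uveitis adds 30 units to a background of 100, with a scatter of 25 between mice. Halving the influx removes 15 units, while twelve per group gives a standard error on the difference of about 10. We would usually miss it. Priming and treatment can also shift marrow and blood neutrophils, moving the head reference. OCT would confirm disease without showing that light tracks it, and a failed dexamethasone arm would expose the problem only after the mice were spent.

I think there is a substantial risk that this readout shelves a working compound, although I cannot be sure without the actual signal size. Before booking the full study, I would make one change: run roughly six induced mice and six shams, image on day 2, then count ocular neutrophils by flow cytometry. If flux tracks those counts with room to resolve a halving, we book as written. Otherwise, day 2 counts become the deciding endpoint.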